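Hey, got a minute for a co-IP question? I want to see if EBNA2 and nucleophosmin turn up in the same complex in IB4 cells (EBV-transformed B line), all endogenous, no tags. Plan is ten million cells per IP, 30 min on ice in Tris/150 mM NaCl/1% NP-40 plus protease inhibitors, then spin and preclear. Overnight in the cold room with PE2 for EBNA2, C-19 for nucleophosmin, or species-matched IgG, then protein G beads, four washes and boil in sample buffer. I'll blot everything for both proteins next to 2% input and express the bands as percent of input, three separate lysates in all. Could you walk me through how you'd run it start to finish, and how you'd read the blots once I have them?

Sure. Nucleophosmin binds RNA, so I did wonder about RNA bridging the two. That would matter for claiming direct contact, but you're asking whether they share a complex, and a lysate co-IP always allows for intermediaries. Your plan suits that question.

Wash the cells in cold PBS, lyse as planned and spin at top speed for ten minutes at 4°C. Preclear the pooled supernatant, save input equal to 2% of one IP, and split the rest evenly. Add a few micrograms of each antibody or the same amount of its matched IgG and rotate overnight. Capture on protein G for one to two hours, wash four times in cold lysis buffer and boil.

Look for EBNA2 at roughly 85 kDa and nucleophosmin at about 38 kDa. Light-chain-specific secondaries help keep the heavy chain out of the way. Using unsaturated exposures, subtract the IgG signal, divide by the input band and multiply by two for percent of input, assuming you load the whole eluate.

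First check that each antibody recovered its own target, then look for the partner. Low or unequal recoveries are normal, especially as nucleophosmin is so abundant. If one direction fails, epitope masking is possible, and two negatives only mean that no association was detected. If the partner is clearly above IgG in both directions across all three lysates, you can say that endogenous EBNA2 and nucleophosmin associate in a complex in IB4 extracts.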